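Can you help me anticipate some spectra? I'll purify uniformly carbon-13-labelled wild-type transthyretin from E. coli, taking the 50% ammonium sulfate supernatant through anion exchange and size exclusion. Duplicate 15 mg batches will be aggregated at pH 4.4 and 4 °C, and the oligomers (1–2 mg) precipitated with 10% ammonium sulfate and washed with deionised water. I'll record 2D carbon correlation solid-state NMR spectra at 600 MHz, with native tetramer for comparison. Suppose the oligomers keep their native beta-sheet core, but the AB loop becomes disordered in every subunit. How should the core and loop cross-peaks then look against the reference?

It helps to follow a transthyretin molecule through your preparation. In cold acid, its tetramer loosens, and it either joins an oligomer or stays in the unaggregated pool. With only 1–2 mg recovered from 15 mg, that pool could be large. If even 5% of it came down too, it could supply roughly a quarter to two-fifths of your pellet, restoring native loop peaks and exaggerating the core's preservation.

However, a native tetramer has already stayed dissolved in 50% ammonium sulfate during your purification, and now meets only 10%. The lower pH may reduce its solubility, but that is a wide margin, and tetramer trapped in the pellet's liquid should leave with the wash. Carryover large enough to mask the loop change is therefore unlikely.

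A molecule inside an oligomer instead gets salted out, washed and packed into the rotor. Could it revert as the water removes salt and buffer? To become native again it would need to escape its neighbours and reassemble, and molecules released during washing should mostly be discarded. Those remaining stay densely packed, which favours continued association. I would expect some loss of yield rather than a return to native structure, and keeping the pellet hydrated and cool should preserve it during acquisition.

You should therefore see core cross-peaks at essentially the reference positions, with the same beta-sheet Cα and Cβ shifts, though probably somewhat broader. The native AB loop cross-peaks should be strongly weakened or absent relative to the core. A mobile loop averages the dipolar couplings needed for cross-polarisation and carbon mixing, while a statically disordered one spreads its intensity over many shifts. Since every subunit is affected, you should see no substantial residual set of native loop peaks. With uniform labelling, scale the spectra to resolved core peaks and inspect whichever loop correlations are resolved, such as those of Ser23, Pro24 or Ala25, because overlapped positions will lose only part of their intensity.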